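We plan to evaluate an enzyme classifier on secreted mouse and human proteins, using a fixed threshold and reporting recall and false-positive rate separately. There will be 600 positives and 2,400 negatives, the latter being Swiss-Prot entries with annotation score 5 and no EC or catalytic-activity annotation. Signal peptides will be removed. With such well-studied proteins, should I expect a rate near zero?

Class imbalance is the usual concern, but it doesn't bias rates calculated separately within each class. What could bias yours is defining a group by what curators haven't entered. Anything positive that was described in another way joins that group, putting a floor under the apparent error of even an excellent test.

A secreted protease recognized only by its family would count against your model when correctly flagged. The rate may therefore sit well above zero and suggest poor specificity unfairly.

In microbial entries, those missing fields don't establish a nonenzyme, whatever the annotation score. I suspect the same in mammals, but can't give you a size. Check by grading all 2,400, blind to predictions, from names, families, Gene Ontology terms and cautions, watching for protease inhibitors and inactive homologs. Compare the fraction flagged among explicit enzymes, likely enzymes, uncertain proteins and supported nonenzymes. Then report the last group's rate, alone and pooled with the uncertain proteins, next to the overall figure.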